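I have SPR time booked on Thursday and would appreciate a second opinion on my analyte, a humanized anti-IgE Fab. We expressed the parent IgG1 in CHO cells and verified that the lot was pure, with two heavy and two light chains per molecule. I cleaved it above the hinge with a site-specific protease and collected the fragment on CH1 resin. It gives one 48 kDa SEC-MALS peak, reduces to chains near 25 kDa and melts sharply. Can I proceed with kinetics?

Yes, you can. Results like yours are ambiguous when a Fab is assembled from co-expressed chains whose pairing has never been checked, because some humanized heavy chains are secreted as homodimers that pass for Fab. Your fragment came from an antibody whose composition you had already established. Cutting above the hinge simply releases its existing heavy–light arms, so that concern does not apply.

The CH1 step leaves free Fc in the flow-through, and the single 48 kDa peak argues against appreciable intact IgG or aggregate that could add avidity. Determine the concentration from absorbance at 280 nm, using the extinction coefficient calculated for the fragment.

On Thursday, immobilize IgE at low density and inject a Fab dilution series spanning roughly one-tenth to ten times the expected dissociation constant. Include a reference surface, buffer blanks and one repeated concentration, and allow enough dissociation time to see measurable decay. Fit the double-referenced curves to a 1:1 model and inspect the residuals before reporting the rate constants.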